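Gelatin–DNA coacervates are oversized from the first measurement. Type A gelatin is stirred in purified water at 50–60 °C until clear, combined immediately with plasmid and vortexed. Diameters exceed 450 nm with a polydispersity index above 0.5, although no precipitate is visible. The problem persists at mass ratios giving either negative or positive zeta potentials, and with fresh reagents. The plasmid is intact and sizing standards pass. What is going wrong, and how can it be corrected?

The likeliest problem is that the gelatin is still hot when it meets the DNA, which gives large, uneven coacervates. Above about 40 °C gelatin loses its helical structure, which may be needed for compact packing. Poor sizes on both sides of neutrality argue against charge ratio as the cause.

Dissolve the gelatin hot, but equilibrate both solutions at about 37 °C before combining and vortexing. Confirm by sizing a hot mixture alongside, at the same ratio slightly off neutrality. If cooling is not enough:

1. Standardise the gelatin preparation, since a clear solution can still contain aggregates. Swell it in cold water for 30 minutes, dissolve at 50 °C and filter warm at 0.2 µm. Compare portions held for an hour at 37 °C or rested overnight at room temperature and rewarmed to 37 °C.
2. Reduce local overconcentration, which lets plasmids bridge particles. Start with DNA at 0.05 to 0.1 mg/mL and gelatin at 1 to 3 mg/mL, combining equal volumes under rapid stirring.
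3. Check the pH. Purified water near pH 6 normally suffices; otherwise, screen pH 5 to 7 in 5 to 10 mM buffer.

To distinguish these quickly, measure the gelatin alone by DLS, then prepare one mixture fivefold more dilute. Large species that disappear after filtration or conditioning implicate the stock, whereas improvement on dilution implicates bridging. Keep the measurement temperature and delay constant, because uncrosslinked coacervates change as they cool.

If the distribution remains broad, fractionate the gelatin by acetone precipitation, or form the particles by controlled ethanol desolvation followed by crosslinking, though crosslinkers can bind the DNA covalently.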